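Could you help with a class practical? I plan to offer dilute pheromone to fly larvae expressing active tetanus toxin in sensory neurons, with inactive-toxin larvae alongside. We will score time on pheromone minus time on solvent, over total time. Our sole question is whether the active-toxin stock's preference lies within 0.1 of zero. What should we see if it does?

Your pairing resembles designs in which the control is already handicapped, which shrinks any gap measured from it. In one conditional mouse knockout, for example, the inserted DNA disables the gene before deletion, so deleting it seems to do nothing. Inactive toxin can likewise weaken attraction and understate normal behaviour.

That error needs the control's score to enter the answer, however, and you are comparing one stock with zero. Your inactive-toxin larvae may well be impaired without changing that comparison.

Go ahead as planned, with plates as replicates. If the active-toxin stock is indifferent, expect about equal time on each side and, given enough plates, a confidence interval lying wholly between −0.1 and 0.1.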